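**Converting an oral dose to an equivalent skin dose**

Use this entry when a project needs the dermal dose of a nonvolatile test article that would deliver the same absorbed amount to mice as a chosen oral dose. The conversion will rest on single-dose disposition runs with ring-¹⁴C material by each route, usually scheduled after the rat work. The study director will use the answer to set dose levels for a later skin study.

1. **Include expired air in the mouse runs for both routes.** Mice can exhale several percent of a dose as CO₂ even where rats exhale almost none. This is known for ring-labelled dithiobisbenzanilide in B6C3F1/N mice, so treat other articles and strains as unknown until measured. Missed label lowers an absorbed fraction obtained by summing.

2. **Do not assume the losses cancel in the ratio.** The exhaled share after oral dosing is not a safe ceiling for skin dosing. If the dermal run loses the larger share of its absorbed label, the calculated skin dose will be too high.

3. **House mice singly in glass metabolism chambers.** Fit steel mesh guards over skin sites to limit ingestion by grooming.

4. **Connect two isopropanol traps followed by two 1 N NaOH traps, on wet ice.** The solvent holds volatile organics, and the alkali holds CO₂.

5. **Sample traps and urine at 4, 8, 12, 24, 48 and 72 hours.** Rinse cages each time to recover dried urine, and collect feces daily. Count trap aliquots in triplicate by liquid scintillation.

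6. **Wash and excise the site at termination, and take tissues and gut contents.** Record site skin, unabsorbed dose and total recovery separately, so that label left at the site is not mistaken for systemic dose.

7. **Calculate each absorbed fraction.** For skin, divide excreta plus expired label plus tissues by the applied dose. Show the expired part separately, since any contribution from impurities or surface breakdown would overstate uptake. For gavage, sum urine, expired label and tissues, adding fecal label only as far as biliary or intravenous data show it was absorbed, and divide by the dose given.

8. **Convert the dose.** Equivalent skin dose = oral dose × oral fraction ÷ dermal fraction. Use fractions measured near the intended doses, both including expired label, and send that value to the study director.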